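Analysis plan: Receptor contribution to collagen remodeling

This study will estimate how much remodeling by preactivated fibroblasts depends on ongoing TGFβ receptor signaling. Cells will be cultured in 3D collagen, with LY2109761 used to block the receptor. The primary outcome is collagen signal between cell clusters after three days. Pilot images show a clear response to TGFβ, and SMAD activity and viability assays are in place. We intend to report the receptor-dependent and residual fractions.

We will test threefold doses spanning 0.25 to 20 µM, each with an inhibitor-only control. Inhibition will be (T − D)/(T − C), where T denotes TGFβ, D denotes TGFβ plus drug, and C denotes vehicle. We will not assume monotonicity, because LY2109761 can suppress remodeling near 2 µM yet stimulate it through MEK–ERK at 20 µM while passing SMAD and viability checks. As that threshold is uncertain, our controls will determine eligibility. Any dose that alone raises remodeling or phospho-ERK will be reported but excluded from estimates of receptor independence.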